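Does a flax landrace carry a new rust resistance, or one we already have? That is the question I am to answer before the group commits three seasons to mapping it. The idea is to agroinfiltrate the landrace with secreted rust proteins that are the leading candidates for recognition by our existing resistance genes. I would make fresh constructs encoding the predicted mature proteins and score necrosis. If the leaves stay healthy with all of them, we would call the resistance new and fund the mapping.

The spending decision would rest entirely on negatives, so I need constructs whose silence means something. In flax, a genuine rust effector can lose most or all of its effect when its predicted signal peptide is deleted, while giving strong necrosis at full length. Another can respond only after that deletion. With a single form of each protein, I could label a familiar resistance as new and spend three seasons rediscovering it.

First, I'll get every coding sequence in its entirety and build the full-length and predicted mature versions side by side. That is the change that counts most.

Second, I'll pick out predictions that are unusually long against the normal 15–30 residues. Those get a ladder of truncations, with one at the site chosen by a different predictor. A 36-residue prediction would mean starting with 20, 26 and 32 residues removed.

Third, I'll put an in-frame start codon on each truncation, keep each stop codon, and stick to one 35S vector.

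Fourth, I'll prepare Agrobacterium at OD600 1.0 in 10 mM MgCl2, 10 mM MES pH 5.6 and 200 μM acetosyringone. Each construct goes into the landrace, a line with the relevant known gene and a line without it. I'll score at 8–10 days.

Fifth, if a cut version fails where a related one works, I'll infiltrate it next to the nearest working version. A repeat of the difference implicates the cut, and I'll rely on the working version.

A protein that never responds in its known resistant line can't help me exclude that specificity. A specific response to any form in both that line and the landrace points to a recognition we already have. I'll recommend mapping the resistance as new only if, for each existing gene, the landrace stays healthy with a construct that causes necrosis specifically in the line carrying that gene.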